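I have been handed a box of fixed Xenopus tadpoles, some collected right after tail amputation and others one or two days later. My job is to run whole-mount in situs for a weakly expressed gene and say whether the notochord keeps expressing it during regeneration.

I should tune conditions on the healed tails. Their notochords have been sealed over, so a protocol that stains open stumps could miss real expression. I'll give them 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and roughly 24 hours in BM Purple with levamisole, watching for tissue damage and darkening sense controls. I won't stop just because the fresh cuts look ready. These timings have thin support, so any notochord that stays blank needs checking by hybridization on sections before I call the gene off.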